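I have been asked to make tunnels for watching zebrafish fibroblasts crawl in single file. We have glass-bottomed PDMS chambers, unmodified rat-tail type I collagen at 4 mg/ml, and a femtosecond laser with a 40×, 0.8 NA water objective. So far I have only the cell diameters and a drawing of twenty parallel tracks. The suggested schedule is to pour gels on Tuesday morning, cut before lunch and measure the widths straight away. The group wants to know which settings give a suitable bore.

I need to pour on Monday. The laser opens each tunnel with a bubble, and collagen that has only just set closes again as that bubble collapses, probably because its network is still weak. Gas can linger for two hours, so Tuesday's lunchtime widths could describe tunnels that are about to vanish.

I will anchor the gel by treating the chambers with aminosilane and then glutaraldehyde, set it thermally, and leave it hydrated for about 24 hours. Calibration gels get the same wait. Starting at 800 nm and 1.2–1.4 W, I will slow the scan at my working depth until thin tracks give way to cavitated lumens. About 8 µm is my first target, to be tuned for these fish cells.

Once the gas clears, I will measure cross-sections by confocal reflectance and perfuse 0.5 µm fluorescent beads, before any cells can block them.

The day's wait has only qualitative support, and the minimum is unknown. Before shortening it, I would write identical tunnels at several gel ages and see which reliably pass beads.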